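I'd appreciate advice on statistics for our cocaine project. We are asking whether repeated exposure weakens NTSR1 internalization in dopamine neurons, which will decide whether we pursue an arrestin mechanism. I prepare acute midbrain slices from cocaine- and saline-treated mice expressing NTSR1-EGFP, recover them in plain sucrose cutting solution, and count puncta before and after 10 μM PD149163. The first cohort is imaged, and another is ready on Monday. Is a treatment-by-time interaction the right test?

That test is fine, with slices nested within mice, but change Monday's recovery step first. Slicing probably liberates endogenous peptide that internalizes NTSR1 while the tissue rests. If cocaine alters peptide stores, your groups could start with different surface pools, producing an interaction that has nothing to do with arrestin. Your first cohort cannot rule this out.

1. Give both groups 1 μM SR48692, a reversible antagonist, during 30 minutes of recovery at 33 °C and throughout room-temperature holding. This is the step that matters most.
2. Only when you are ready to image a slice, move it into drug-free, carbogenated ACSF at 31–34 °C and collect its baseline.
3. Add your 10 μM PD149163, which works despite antagonist carryover. Take stacks at 15-minute intervals for an hour, referring each to that slice's starting count.
4. Include no-agonist slices and slices left in antagonist. Both should stay level or drift slightly down.

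Support for this pretreatment is limited and qualitative, so challenge a few unprotected slices from each group too. Avoid interpreting onset rates, since lingering antagonist may slow them.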